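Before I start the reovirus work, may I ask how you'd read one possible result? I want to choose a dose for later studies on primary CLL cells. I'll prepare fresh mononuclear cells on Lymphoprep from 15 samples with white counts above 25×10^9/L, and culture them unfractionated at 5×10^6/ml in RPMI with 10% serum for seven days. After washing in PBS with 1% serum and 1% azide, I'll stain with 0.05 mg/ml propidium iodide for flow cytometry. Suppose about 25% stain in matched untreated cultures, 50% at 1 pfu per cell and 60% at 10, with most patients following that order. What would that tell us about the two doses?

The untreated cultures set the baseline, with 75% of cells still excluding dye at day seven. Viability of 50% and 40% then corresponds to about 67% and 53% of control, or roughly 33% and 47% virus-associated death.

One thing I considered is whether virus could clump cells, so that an aggregate with one dead member counts as a stained event. With true death at 25%, even putting every cell into a random doublet would give only about 44% positive events, and reaching 60% would take triplets or larger throughout. That much aggregation is implausible at these doses and would be obvious on scatter, so ordinary singlet gating deals with it.

The azide and propidium iodide concentrations are both on the high side, but a brief wash and stain shouldn't rupture intact cells. Azide inhibits respiration, and any resulting membrane failure takes much longer than prompt acquisition allows. The untreated cells get the same exposure, so this is unlikely to create a gap of 25 to 35 points.

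The cultures are also unfractionated, but at these white counts CLL cells will usually make up the great majority. Even losing all of a normal population of roughly 10% couldn't explain the effect. Those cells could contribute through interferon or NK activity, so the result measures overall killing in the culture without separating direct lysis from immune help.

You could conclude that both doses kill primary CLL cells over seven days, and that 10 pfu per cell kills modestly more, adding ten percentage points for ten times the virus. The lower dose delivers about 70% of the higher dose's effect, although two doses don't establish a plateau. I'd choose 1 pfu per cell for combination studies or to conserve stock, and 10 if you want the stronger single-agent effect.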